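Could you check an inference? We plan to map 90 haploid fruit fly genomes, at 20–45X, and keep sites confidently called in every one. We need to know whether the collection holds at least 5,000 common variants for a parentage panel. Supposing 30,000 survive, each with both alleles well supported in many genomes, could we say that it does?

You would be describing a collection from what survives a cleanup, which gives a low answer whenever the target leaves with the waste. Soil chemists meet this when rinsing salt from a mineral fraction also washes out carbon. Your filter will likewise shed variable sites disproportionately, since they fail most often, so a diversity estimate from the survivors would be too small.

For that loss to mislead you, though, restoring the discarded sites would have to be able to change your answer. You are asking about a minimum, and restoring them could only add to 30,000. So yes, you could say that. Keep the filter, and choose your markers from the variants that pass.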